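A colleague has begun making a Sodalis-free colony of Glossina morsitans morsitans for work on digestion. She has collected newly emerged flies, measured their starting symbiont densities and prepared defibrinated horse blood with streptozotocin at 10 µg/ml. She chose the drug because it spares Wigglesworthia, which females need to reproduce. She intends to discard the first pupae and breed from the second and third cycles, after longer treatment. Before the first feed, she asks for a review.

This plan could leave her without founders. At 2.5–20 µg/ml, streptozotocin atrophies the ovaries and ends larval deposition after the first cycle, so the pupae she wants would never arrive. Wigglesworthia density stays normal, which suggests direct toxicity and means her assays would give no warning.

She should use 0.5 µg/ml in every meal from emergence onward, which preserves fecundity and still yields Sodalis-free offspring. She should keep all pupae, choose founders by screening the offspring, and compare larvae per surviving female with untreated controls through at least cycle two.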